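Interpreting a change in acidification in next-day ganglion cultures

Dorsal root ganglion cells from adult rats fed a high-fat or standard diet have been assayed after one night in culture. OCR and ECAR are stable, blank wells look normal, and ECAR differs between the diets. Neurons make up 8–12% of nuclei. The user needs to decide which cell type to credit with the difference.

Likely source: Neurons probably dominate both readouts because of their size. Estimates that assume highly glycolytic glia can greatly overstate glial ECAR and prompt needless purification. Supporting data are sparse, so confirm this for each diet.

Test: Spin cells through 15% BSA and seed on uncoated plastic in medium with 10% serum and cytosine arabinoside. After a short, piloted delay, flush sister wells repeatedly with medium to dislodge neurons. Run flushed and mixed wells together next day with matching injections. Use NeuN and DAPI counts to establish that neurons left and plenty of other cells remained.

Calculation: The non-neuronal share equals (flushed rate / mixed rate) × (mixed non-neuronal count / flushed non-neuronal count). Apply this to background-corrected OCR and ECAR, both basal and stimulated. Remaining neurons raise the estimate, and satellite glia lost in flushing go untested.

Action: Continue with mixed cultures if the share is too small to explain the difference. Otherwise, enrich or report whole-culture rates. When normalizing to total nuclei, confirm similar neuronal proportions, because 8% versus 10% alone lowers the rate by about a fifth.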